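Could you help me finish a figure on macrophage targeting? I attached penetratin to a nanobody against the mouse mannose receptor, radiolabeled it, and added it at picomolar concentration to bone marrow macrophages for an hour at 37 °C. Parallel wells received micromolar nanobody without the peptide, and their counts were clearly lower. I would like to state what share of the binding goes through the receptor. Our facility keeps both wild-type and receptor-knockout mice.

First find out whether your competitor also lowers counts on knockout macrophages. Even without the peptide, it may displace conjugate from nonspecific surface contacts, which your present comparison would credit to the receptor. Incomplete competition errs the opposite way, so you currently have no bound in either direction.

Plate equal numbers of both genotypes, each with and without competitor, under identical incubation conditions. Include labeled unmodified nanobody throughout, expecting near-complete competition on wild-type cells and little knockout binding. Strip with cold acid to distinguish surface from internal activity, and normalize to the activity added.

Your share is [(wild-type total − wild-type blocked) − (knockout total − knockout blocked)] / wild-type total. Carry the uncertainty from all four measurements.

Then look at what remains after blocking. Similar residuals support the estimate. If wild-type cells retain more, titrate competitor on both genotypes and present the share as approximate.

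Evidence for this effect is narrow and the adjustment is unvalidated, so let your knockout wells decide. If their counts hold steady, keep the simple difference.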